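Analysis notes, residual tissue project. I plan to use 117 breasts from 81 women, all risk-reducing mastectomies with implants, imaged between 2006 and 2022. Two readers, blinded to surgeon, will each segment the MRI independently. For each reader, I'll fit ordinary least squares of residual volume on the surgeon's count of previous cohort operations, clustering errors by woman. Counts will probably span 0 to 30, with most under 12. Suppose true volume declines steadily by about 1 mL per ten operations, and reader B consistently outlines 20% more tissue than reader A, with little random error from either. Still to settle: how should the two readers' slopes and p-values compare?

Let's write B = 1.2 × A on the board and see what the regression does with it. Least squares was built for continuous measurements with a roughly linear mean, and its usual errors assume independent observations. We have continuous volumes and a steady decline, and clustering handles paired breasts. Nothing requires the operation counts to be normally distributed.

We might still worry that the few counts near 30 have high leverage. They could distort the slope if the trend flattened there or those women were unusual. But we have stipulated a straight trend and little reading error, so they mostly add information. Any unusual woman also has the same leverage in both fits. To separate the readers' conclusions, we would need them to disagree on those scans beyond the 20% scaling, and there is little room for that.

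Now we multiply every volume by 1.2. The slope and every residual grow by 1.2, and so does the clustered standard error. When we divide slope by standard error, the factor cancels. Shared surgeons could make clustering by woman optimistic, but that would affect both fits equally.

So B's slope should be about 20% steeper, with a confidence interval 20% wider and essentially the same t statistic and p-value. If A matches true volume, we expect about −0.10 mL per operation for A and −0.12 for B, or declines of 1.0 and 1.2 mL per ten operations. Whether both reach significance depends on the scatter between women.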